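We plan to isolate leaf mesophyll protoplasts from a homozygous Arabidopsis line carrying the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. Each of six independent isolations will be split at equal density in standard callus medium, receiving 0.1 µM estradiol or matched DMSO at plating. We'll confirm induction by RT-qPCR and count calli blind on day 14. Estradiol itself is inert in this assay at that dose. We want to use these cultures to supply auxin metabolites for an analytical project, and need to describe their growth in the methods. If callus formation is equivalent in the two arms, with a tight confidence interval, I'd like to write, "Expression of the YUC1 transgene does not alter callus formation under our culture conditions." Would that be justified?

The proposed sentence concerns the effect of transgene expression, so the question is whether the two arms isolate that effect.

Splitting each isolation controls for preparation quality and density, blind counting prevents scoring bias, and estradiol is inert at this dose. RT-qPCR will expose failed induction, while a tight interval around the paired difference can exclude a meaningful change.

Standard callus medium contains auxin, which could mask a response to additional auxin made through YUC1. That would limit a general biological claim, but the words "under our culture conditions" already allow for it.

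The remaining assumption is that the DMSO arm represents no expression. Both arms carry the transgene, and XVE constructs can be expressed without inducer, depending on the insertion site and cell state. Nothing stated establishes that this line is silent in cultured protoplasts. Because YUC1 catalyses a rate-limiting step in making a potent hormone, even modest basal expression could alter callus formation, with induction adding no further effect. The arms would then match closely although both differed from cells lacking the transgene. A large fold induction by RT-qPCR would not exclude this, since it would not show that the starting level was biologically inactive.

The experiment therefore tests induction above the basal level. A claim about expression itself would need a comparison with matched material lacking the YUC1 transgene, but that extra work is unnecessary for describing cultures used as a metabolite source.

The original sentence is thus not justified, and the solution is to keep the experiment and narrow the wording. If induction and equivalence are confirmed, the methods should read, "Induction with 0.1 µM estradiol did not alter day-14 callus formation in the XVE-YUC1 line relative to DMSO-treated controls under our culture conditions," followed by the difference and its confidence interval.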